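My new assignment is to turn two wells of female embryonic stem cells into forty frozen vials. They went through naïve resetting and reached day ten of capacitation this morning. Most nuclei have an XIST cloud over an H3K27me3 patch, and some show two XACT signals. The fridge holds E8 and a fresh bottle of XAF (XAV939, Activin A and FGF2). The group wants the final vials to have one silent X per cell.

The medium matters most, and I will use E8. Keeping Wnt inhibited with XAF feels cautious, yet XIST can disappear there in under two months while E8 retains it.

Those double XACT signals are no reason to discard anything, since a freshly silenced X may still express XACT. I will score erosion by the joint loss of XIST clouds and H3K27me3 patches, comparing today's coverslips with week three and freezing day. The evidence is narrow and E8 only buys time, so I will reserve a vial today and finish quickly.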